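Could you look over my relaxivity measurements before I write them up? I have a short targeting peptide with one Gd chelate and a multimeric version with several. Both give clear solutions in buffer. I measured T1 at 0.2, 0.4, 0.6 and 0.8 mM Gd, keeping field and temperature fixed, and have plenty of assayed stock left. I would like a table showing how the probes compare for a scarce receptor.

Extend both series down to 0.02 mM and up to about 2.5 mM first. Clear solutions can still contain peptide assemblies, whose slower rotation may raise r1 around twofold. Your present window could hide that and flatter the monomer.

For every sample, subtract the buffer's 1/T1 from the measured 1/T1 and divide by Gd concentration. Prepare the buffer and lowest dilutions several times, then graph the results against log concentration. Tabulate one relaxivity only where the graph is level. Otherwise, list concentrations alongside values and compare the dilute ones. This behavior is documented for few peptides, so let your graphs decide.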